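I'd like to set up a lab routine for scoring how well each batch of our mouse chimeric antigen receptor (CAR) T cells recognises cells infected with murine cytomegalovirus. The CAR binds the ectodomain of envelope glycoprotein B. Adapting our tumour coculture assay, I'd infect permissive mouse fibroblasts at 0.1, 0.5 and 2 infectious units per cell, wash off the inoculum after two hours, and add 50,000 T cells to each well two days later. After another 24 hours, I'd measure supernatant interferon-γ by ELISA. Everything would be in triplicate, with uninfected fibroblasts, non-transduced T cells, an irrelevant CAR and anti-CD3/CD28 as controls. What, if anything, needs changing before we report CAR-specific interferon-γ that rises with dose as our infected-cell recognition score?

If your T cells recognise glycoprotein B on infected fibroblasts, you should see interferon-γ that depends on both the CAR and infection. Virus-induced cytokines could also stimulate T cells, but your non-transduced and irrelevant-CAR controls cover that, while uninfected fibroblasts cover tonic signalling.

The harder question is where the antigen is. Glycoprotein B is made inside infected cells and much of it goes into virion envelopes, so infection alone doesn't guarantee much on the cell surface. Your two-hour wash removes the inoculum, but the virus completes a round of replication in roughly a day or a little more. By the time you add T cells, the wells should contain progeny virions and debris bearing the same ectodomain. These are multivalent and, particularly when stuck to cells or plastic, could cross-link the CAR.

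That response would be CAR-specific, absent from uninfected wells and likely to rise with dose. It would pass every control you list, even if the T cells barely recognised the infected cells themselves. I can't say how large it would be, but it could turn your score into a measure of sensitivity to released antigen. Washing again would reduce it, though release continues during the coculture, so it also needs measuring.

I would make two changes before naming the score. First, wash the monolayers and replace the medium just before adding T cells. Second, at each dose, collect cell-free medium from parallel, identically washed infected wells after the same 24 hours, and add it with CAR T cells to uninfected fibroblasts. Keep the virions in it, but UV-inactivate them sufficiently to prevent new infection. Report an infected-cell recognition score only if infected monolayers clearly exceed this transfer condition. If the two are similar, you have shown a response to glycoprotein B, with recognition of infected cells still unresolved.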